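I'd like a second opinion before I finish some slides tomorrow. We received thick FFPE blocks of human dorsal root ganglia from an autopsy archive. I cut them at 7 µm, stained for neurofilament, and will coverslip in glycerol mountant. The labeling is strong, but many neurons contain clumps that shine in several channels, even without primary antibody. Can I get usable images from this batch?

Your sections are only 7 µm thick, so the usual post-staining quench is appropriate. Copper needs to precede antibodies when millimeters of tissue are labeled whole and solvent-cleared, because late treatment suppresses their specific signal. On slides, expect only modest loss. Treat your stained sections with copper sulfate in ammonium acetate, pH 5, following a standard section protocol, then rinse and coverslip. Outcomes vary among labs, so photograph one slide before and after at the same settings, checking that the clumps fade and the neurofilament remains clear.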